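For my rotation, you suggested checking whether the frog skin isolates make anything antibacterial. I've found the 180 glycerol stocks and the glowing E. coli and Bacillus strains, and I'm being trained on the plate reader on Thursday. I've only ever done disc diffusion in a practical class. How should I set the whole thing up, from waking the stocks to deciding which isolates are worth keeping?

I'd grow the isolates on agar in 96-well plates, add each reporter in broth, and look for wells that go dark. It works like disc diffusion, with the colony as the disc. Practise with one control plate first, ideally for Thursday.

1. Scrape each stock without thawing it and streak onto R2A. Grow at 20 to 25°C for 2 to 5 days and check purity. Ask about containment, since frog skin can carry opportunistic pathogens.
2. Pipette 100 to 150 µL of R2A agar into sterile, solid white or black plates, avoiding bubbles. Clear bottoms leak light between wells.
3. Add 2 µL of each isolate suspension. Use separate plates for each reporter, in duplicate, which makes about twelve plates with controls.
4. On every plate, reserve wells for reporter alone, sterile medium, an effective antibiotic and, ideally, a known producer and nonproducer. Check the reporters' resistance markers before choosing the antibiotic.
5. Incubate for 3 to 5 days in a humid box, or 7 for slow growers, and note which isolates grew.
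6. Grow the reporters overnight, subculture 1:100 in LB to an OD600 of 0.4, and dilute to 5 × 10^5 CFU/mL in broth. Add 100 µL per well, giving the blanks sterile broth. Leave out selective antibiotics. Avoid an agar overlay, where poorly diffusing compounds can leave a glowing rim of survivors that hides a hit.
7. Incubate humidified at 28 to 30°C and read at 24 and 48 hours. Check on your practice plate that both reporters stay bright that long, as the Bacillus may need an earlier read. Start with top luminescence, no filter and 0.5 seconds per well.
8. Shortlist isolates at or below the blank mean plus four blank standard deviations, retesting any whose replicates disagree. Check that this cutoff separates your controls. It misses weak producers, but partial dimming is unreliable because nonproducers cause it too.
9. Repeat the shortlist from fresh cultures, then test agar plugs or filtered supernatants on reporter lawns. Competition for nutrients or oxygen, and acid production, can also dim the light.

Prioritise isolates that repeat and give clear zones, identify them by 16S sequencing, and keep all the original stocks. If the wells prove fiddly or isolates swarm, plugs from ordinary plates are slower but perfectly manageable for 180.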